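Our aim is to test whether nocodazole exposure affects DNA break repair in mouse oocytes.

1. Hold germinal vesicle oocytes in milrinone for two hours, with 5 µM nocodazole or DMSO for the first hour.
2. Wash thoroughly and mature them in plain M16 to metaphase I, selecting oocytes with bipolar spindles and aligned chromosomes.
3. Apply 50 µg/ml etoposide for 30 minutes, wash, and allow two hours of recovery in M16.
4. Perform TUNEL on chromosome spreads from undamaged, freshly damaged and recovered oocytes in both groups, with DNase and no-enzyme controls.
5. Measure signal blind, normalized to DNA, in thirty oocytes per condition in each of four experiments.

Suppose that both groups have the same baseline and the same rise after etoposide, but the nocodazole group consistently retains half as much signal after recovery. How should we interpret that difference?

The nocodazole is gone long before the damage arrives. Its binding to tubulin is reversible, and these oocytes have a further hour in milrinone, a thorough wash and several hours of maturation before they meet etoposide. They have also built bipolar spindles and aligned their chromosomes. I therefore doubt that residual drug explains the result, and I cannot read it as showing what happens to repair without microtubules. Any effect would be a lasting consequence of the earlier exposure.

Could the treated oocytes simply have suffered less damage? The matching baseline and rise argue against that, provided the signal is below saturation, which a brighter DNase control would support. Those same matches make a general difference in labelling unlikely. Losing chromosomes during spreading, or into a polar body, should not by itself halve a signal normalized to DNA. Blind measurement and agreement across four experiments also make scoring bias or a bad batch unconvincing.

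I hesitate more over the selection at metaphase I. If nocodazole prevents the weaker oocytes from maturing normally, the chosen group could be enriched for those that already recover well. Equal initial damage would not exclude that, although similar proportions reaching selection would make it a poor explanation.

Then I consider what disappearing TUNEL signal means here. Etoposide traps topoisomerase II on DNA it has cut, leaving ends that the assay can label. After washout, the enzyme can reseal many of those cuts itself, while others need processing and repair. Both routes lower the signal, and neither the route nor the accuracy of joining is visible in this readout. So I am fairly confident the difference would be real, but much less sure that it would reflect a more active repair pathway.

I would interpret it as greater clearance of etoposide-induced, TUNEL-detectable breaks over two hours in oocytes previously exposed to nocodazole, leaving the mechanism open. Before attributing that to a change within the oocytes, I would compare the fraction that passed selection in each group, using counts the experiment already generates.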